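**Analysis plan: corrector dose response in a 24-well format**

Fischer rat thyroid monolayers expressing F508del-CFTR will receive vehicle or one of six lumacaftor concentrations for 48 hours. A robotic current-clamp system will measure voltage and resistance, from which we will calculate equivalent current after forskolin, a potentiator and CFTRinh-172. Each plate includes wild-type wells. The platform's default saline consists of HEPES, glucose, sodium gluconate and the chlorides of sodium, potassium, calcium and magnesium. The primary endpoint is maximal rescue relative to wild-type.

A plateau fitted in the default saline could understate rescue severalfold. That solution lacks phosphate, and its absence lowers corrected F508del current while sparing wild-type, so plate normalization retains the error.

We will therefore fit only plates recorded with apical sodium, which the effect requires, and with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ on both sides, replacing equivalent potassium from KCl, at pH 7.4. The endpoint will be 100 × corrected/wild-type inhibitor-sensitive current, reported beside vehicle. Because supporting evidence is limited, matched phosphate-free wells will establish the difference on this instrument.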